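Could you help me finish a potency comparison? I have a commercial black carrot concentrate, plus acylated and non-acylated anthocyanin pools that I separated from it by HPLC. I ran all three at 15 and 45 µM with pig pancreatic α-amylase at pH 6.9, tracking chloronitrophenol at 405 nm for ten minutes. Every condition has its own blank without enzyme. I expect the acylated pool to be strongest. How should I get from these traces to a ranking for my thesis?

Book time on an isothermal titration calorimeter first. With black carrot material, purified or not, the 405 nm signal can overstate product release so much that a real inhibitor looks inert. Subtracting enzyme-free blanks leaves that error in place, so any rate at or above your control needs a measurement that uses no light. Results from different groups are mixed, and you should establish whether this affects your batch.

Start with a quick optical check. Let each preparation stand at pH 6.9 for an hour, and stay within about 50 µM so pigment absorbance doesn't overwhelm the reading. Run product standards at that pH, alone and with each preparation. If the slopes differ, use each preparation's own slope to convert its rates. This tests the idea that accompanying compounds intensify the product's color, but neither the idea nor the correction is established.

Then do the deciding experiment. Bring about 1 mM substrate to 37 °C in the cell, with either no inhibitor or 100 µM anthocyanin. Make a single enzyme injection, to about 5 nM, and collect baseline-corrected power P(t) until the trace settles back. If inhibited reactions don't finish, raise the enzyme in all runs.

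Integrate the trace to obtain heat so far, Q(t), and overall heat, Qtot. Taking S0 as the initial substrate concentration, plot the rate, S0 × P(t)/Qtot, against remaining substrate, S0 × (1 − Q(t)/Qtot). Look for reduced early power and a longer reaction, and confirm that Qtot is close to the control value.

Confirm your pigment concentrations and include commercial cyanidin-3-glucoside under identical conditions. Labs disagree on whether black carrot extract beats it, so don't count on acylation helping. Repeat at 15 and 45 µM, since inhibition at 100 µM could simply reflect the higher dose. If only heat shows inhibition at matching doses, report the calorimetric order. Treat any constants fitted to your plate data as rough, and claim no mechanism from one dose.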